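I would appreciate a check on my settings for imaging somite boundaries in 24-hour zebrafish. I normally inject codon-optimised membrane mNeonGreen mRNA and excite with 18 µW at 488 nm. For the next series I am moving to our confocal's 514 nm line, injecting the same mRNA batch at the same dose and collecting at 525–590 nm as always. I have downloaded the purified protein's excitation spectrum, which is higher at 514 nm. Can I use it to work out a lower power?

The telling detail is that you are injecting the same mNeonGreen mRNA at the same dose, so yes, you can use the spectrum.

Purified-protein figures become unreliable when you replace one protein with another, because the two may fold, mature and persist differently in the embryo. That is why a switch to a StayGold monomer calls for calibration against a co-injected red reference. Here the protein, tag and stage are unchanged, so the amount of fluorescent protein cancels out of the comparison. Your collection window is also unchanged. What remains is how efficiently each laser excites the same molecule, which is what the spectrum describes.

1. Read the relative excitation at 488 nm and at 514 nm from the same curve, and call these E488 and E514. Read 514 nm carefully, because the curve falls steeply beyond its peak.
2. Calculate the new power as 18 µW × (E488/E514) × (488/514). The last factor is a correction of about 5%, because a microwatt of longer-wavelength light carries more photons. The formula assumes that you are below saturation.
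3. Set that power with a meter after the objective, adjusted for 514 nm. Software percentages are not comparable between laser lines.
4. Select the appropriate beam splitter, and check that it passes your collection window and rejects reflected laser light.
5. Keep detector gain, pinhole, dwell time and scanned area as they were.
6. Image one field with each line at its own power. The background-subtracted intensities should be close, and you can trim any small difference proportionally.

Then proceed with the series, with no need for a separate set of reference injections. Expect broadly similar bleaching at matched signal, since you are exciting the same fluorophore at about the same rate.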